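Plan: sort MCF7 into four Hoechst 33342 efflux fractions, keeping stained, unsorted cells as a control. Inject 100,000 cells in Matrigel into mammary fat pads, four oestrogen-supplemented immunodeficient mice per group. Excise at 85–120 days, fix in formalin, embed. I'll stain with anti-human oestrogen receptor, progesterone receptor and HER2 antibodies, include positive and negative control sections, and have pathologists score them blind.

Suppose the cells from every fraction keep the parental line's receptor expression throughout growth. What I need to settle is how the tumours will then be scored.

Let's start with what the pathologist sees: stain wherever antibody finds accessible antigen, in nuclei for the hormone receptors and on membranes for HER2. Parental MCF7 expresses oestrogen receptor, makes progesterone receptor in response to oestrogen, and lacks HER2 amplification. Our mice are supplemented, so we have the stimulus for progesterone receptor, provided that supplementation lasts until excision.

Could mouse tissue look like receptor loss? A fat pad contains host ducts, and these may stay unstained with human-selective antibodies. To turn a positive tumour negative at the usual 1% threshold, though, they would have to make up almost everything scored. Even a marked drop in percentage would require many to be misidentified. In an established MCF7 tumour, we expect sheets and nests of atypical cells, with occasional trapped ducts that are small, orderly and recognizable. Pathologists exclude those, along with stroma, so this should not change the result. A human-specific marker on an adjacent section would resolve any doubtful patch.

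Could we get stain if the receptors were absent? With mouse primary antibodies, the secondary can detect host immunoglobulin, but there is little in many immunodeficient strains. That background also lies mainly in vessels and interstitium, so it would not mimic crisp tumour nuclei. True loss would show as malignant cells with blank nuclei while the positive control stained properly.

We should therefore expect tumours from all four fractions and the unsorted control to score oestrogen receptor positive, progesterone receptor positive and HER2 negative, meaning 0 or 1+. Progesterone receptor will probably be patchier than oestrogen receptor. We record the percentage and intensity of nuclear staining in viable tumour cells and use the standard membrane scale for HER2. A negative HER2 score here represents retention of the parental phenotype.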